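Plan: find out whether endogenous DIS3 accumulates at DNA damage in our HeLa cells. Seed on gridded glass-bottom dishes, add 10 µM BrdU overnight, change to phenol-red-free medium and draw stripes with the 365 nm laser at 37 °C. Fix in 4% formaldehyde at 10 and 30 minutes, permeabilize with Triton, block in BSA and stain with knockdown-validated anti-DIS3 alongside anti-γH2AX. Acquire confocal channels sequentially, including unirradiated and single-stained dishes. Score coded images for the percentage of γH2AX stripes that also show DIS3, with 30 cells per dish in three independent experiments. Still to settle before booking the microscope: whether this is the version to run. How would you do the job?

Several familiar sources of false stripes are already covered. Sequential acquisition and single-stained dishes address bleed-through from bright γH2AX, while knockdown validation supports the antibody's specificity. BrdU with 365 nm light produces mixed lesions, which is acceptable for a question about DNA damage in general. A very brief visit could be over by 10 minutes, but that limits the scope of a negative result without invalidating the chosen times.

The remaining question is whether real recruitment could go unseen, which depends partly on where the protein sits before irradiation. When a protein is held mainly in nucleoli, those bodies dominate the image and little may be free to reach the damage. Real stripes can then be scored as negative unless the protein is first released, for example with a low dose of actinomycin D. This experiment concerns DIS3, however, which is mainly nucleoplasmic and scarce in nucleoli. It is already available along the laser track, so that treatment would add stress without any expected benefit.

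Ordinary nucleoplasmic staining should not be mistaken for recruitment either. A positive is a line that stands out from its surroundings and follows the γH2AX stripe. The unirradiated dishes show the normal pattern, and coding keeps expectation out of the judgement.

This is the version to run. Sensitize overnight with 10 µM BrdU, fix at 10 and 30 minutes, and score the percentage of DIS3-positive stripes across the three experiments as planned.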